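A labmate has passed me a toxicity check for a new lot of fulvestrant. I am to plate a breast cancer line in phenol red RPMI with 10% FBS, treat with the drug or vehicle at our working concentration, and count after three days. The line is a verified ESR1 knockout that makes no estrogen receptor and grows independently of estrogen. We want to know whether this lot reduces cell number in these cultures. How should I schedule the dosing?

Most people would dose once, leave the plate alone and count at the end. I pause over that only because ER-positive lines such as T47D release something into unchanged medium that raises baseline growth and blunts their estradiol response. When I measure that response, I replace all the medium and treatment daily, which also weakens inhibition by fulvestrant.

These cells, however, have no estrogen receptor. The released factor may inhibit estrogen signaling or may already drive ER-dependent growth, and both possibilities need a working receptor pathway. There is no estrogen response here to be masked, and no ER-driven growth for fulvestrant to block. My question is simply whether the drug preparation reduces cell number by some other route, and the standard design answers it.

If the treated and vehicle counts match, I can report no detectable growth toxicity at this concentration over three days. I will seed the plate, dose once the next day, leave the medium in place, and divide the fulvestrant count by the vehicle count three days later.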